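A streak of bacteria can thrive right beside an antibiotic-producing colony and yet be missing farther along the plate. The reason is unknown. If I scored only the clearing next to the colony, I would label a useful isolate inactive.

My other reading concerns long-read genomes, where a default filter expects a certain drop in coverage across large deletions. Real ones sometimes miss the mark and go unreported until the filter is loosened. In both, "nothing there" really means "nothing fitted the template".

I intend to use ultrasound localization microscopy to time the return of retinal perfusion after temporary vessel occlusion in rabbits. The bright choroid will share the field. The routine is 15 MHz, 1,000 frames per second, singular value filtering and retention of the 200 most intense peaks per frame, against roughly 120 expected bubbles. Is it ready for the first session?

My template is high intensity, and dim bubbles in reopened retinal vessels are my overlooked isolate or deletion. I could record recovery late, or never. One difference is that my bar moves, since each peak competes with everything else in its frame. Clutter and noise probably consume the apparent surplus, so I can't derive a safe limit from bubble numbers.

The routine needs changing, then, because 200 places for 120 bubbles can still leave the entire retina blank. Before calling a time point unperfused, I'll lift the cap, alter nothing else, and compare retina with vitreous. That reveals hidden vessels but adds spurious localizations. The recovery curve must come from frames that I have registered, cleared of clutter and corrected by subtracting the vitreous intensity's standard deviation. I'll localize those uncapped and keep tracks spanning 10 or more consecutive frames.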